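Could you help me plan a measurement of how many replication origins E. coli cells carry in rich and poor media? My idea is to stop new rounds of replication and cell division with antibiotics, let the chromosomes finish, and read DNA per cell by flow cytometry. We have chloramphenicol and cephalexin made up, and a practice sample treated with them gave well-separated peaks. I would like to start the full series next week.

Get rifampicin before you start, because the choice of drug matters most. Final chromosomes equal starting origins only if initiation stops promptly. Although chloramphenicol shuts down protein synthesis within seconds, it leaves origins firing for longer than rifampicin does. This can inflate the count by something like a quarter, with perfectly separated peaks, since the late rounds also run to completion. Regard your practice sample as an upper bound.

1. Bring each culture into steady exponential growth, then add 300 µg/ml rifampicin and 36 µg/ml cephalexin simultaneously.
2. Allow about four hours. For each new medium, keep sampling until the histogram is stable.
3. Multiply each peak's chromosome number by its fraction of cells, and add the products to get mean origins.
4. If completion is doubtful, check by qPCR that the origin-to-terminus ratio approaches one. This says nothing about how quickly initiation stopped.
5. Test the drug effect in your own media, since reports from different labs disagree. Treat part of the same culture with 200 µg/ml chloramphenicol plus cephalexin, and divide its mean by the rifampicin mean.

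Compare media using only the rifampicin counts.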